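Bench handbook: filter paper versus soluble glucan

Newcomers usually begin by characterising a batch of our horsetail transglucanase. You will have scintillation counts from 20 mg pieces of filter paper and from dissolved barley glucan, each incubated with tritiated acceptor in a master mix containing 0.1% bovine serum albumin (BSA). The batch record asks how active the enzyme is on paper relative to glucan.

Counts accumulate when enzyme reaches donor chains and joins them to acceptor. On paper, low BSA can leave counts reproducibly depressed, probably because fibres trap enzyme.

1. Assay both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, using 20 µl per piece. Including glucan separates a paper-only surface effect from general stabilisation. If titration is impossible, use 3%, a provisional dose based on one enzyme.

2. At each level, incubate enzyme on paper overnight in a humid box without acceptor. Elute in buffer for about six hours and assay on glucan. Divide by the activity of a matched paper-free control, because recovery rising with BSA supports trapping.

3. Record the ratio and the lowest BSA level giving near-maximal paper activity. A ratio still changing with BSA cannot show preference.

4. Titrate and report untreated and 6 M NaOH-pretreated paper separately, since they can differ about tenfold.

5. Fix and record temperature, because it also shifts the ratio. Do not present the result as intrinsic specificity or activity in walls.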